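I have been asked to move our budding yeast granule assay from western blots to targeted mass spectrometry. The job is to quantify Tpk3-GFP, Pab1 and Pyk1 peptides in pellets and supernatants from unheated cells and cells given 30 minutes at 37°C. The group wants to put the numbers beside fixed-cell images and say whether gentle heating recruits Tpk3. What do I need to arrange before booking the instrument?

The spectrometer can only measure what reaches the tube. At 37°C, Tpk3 shows foci in fixed cells but is not enriched in native pellets, although Pab1 is. A better detector leaves that preparation unchanged, so I could get a very precise negative and misread it.

Crosslinking before lysis does give enrichment. I'll keep half of each culture native and give the other half 1% formaldehyde for 1 hour in ice water, followed by 0.1 M glycine. The unheated cells get the same handling. After washing and lysis, I'll clear at 2,000 × g and pellet at 10,000 × g, each for 10 minutes at 4°C. Formaldehyde modifies peptides, so I'll check their recovery, compare pellet-to-supernatant ratios within each preparation, and confirm that Pyk1 stays soluble.

Would I be preserving a delicate association or making clusters? Either is possible, and peptide counts won't decide it. I'll book the heated microscope too, image both cultures alive at their treatment temperatures, then fix and reimage with identical settings. I'll write "recruited" only if heating induces live foci.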